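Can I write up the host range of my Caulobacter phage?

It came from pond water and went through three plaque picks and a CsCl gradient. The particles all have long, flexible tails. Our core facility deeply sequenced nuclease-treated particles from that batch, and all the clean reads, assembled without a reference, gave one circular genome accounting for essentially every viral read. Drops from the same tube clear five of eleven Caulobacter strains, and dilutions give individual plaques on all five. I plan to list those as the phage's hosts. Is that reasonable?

Yes, you can assign those five hosts to your phage.

The time to hesitate is when a claim of purity rests only on plaque picking, banding and microscopy. Distinct phages that look alike can stay together through those procedures, and the stock could then lyse the hosts of either. Nobody can give you a good estimate of how often this happens, which is why an unsequenced stock is described only as a stock.

Your facility has already settled the question. All the clean reads went into the assembly, one genome explains essentially all the viral reads, and the DNA came from the batch you used in your assays. You therefore have one phage within the detection limit. There is no second genome to track, so you have no need to screen fresh plaques by PCR, run genome-specific quantitative PCR or purify further.

Write it up in the usual way.

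1. Describe the source, isolation host, purification and particle morphology.
2. Report the nuclease treatment, assembly method, genome length, coverage and fraction of viral reads that map. State that sequencing and host testing used the same batch.
3. List all eleven strains, along with the medium, temperature and incubation time.
4. Score the five strains as productive hosts. Clearing under a concentrated drop can occur without phage multiplication, but your individual plaques at dilution supply the confirmation.
5. If you counted plaques, give the efficiency of plating, which is the titer on each test strain divided by the titer on the isolation host.
6. Record the other six as showing no clearing under your conditions.

Your summary can simply say that the phage productively infected five of the eleven Caulobacter strains tested.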